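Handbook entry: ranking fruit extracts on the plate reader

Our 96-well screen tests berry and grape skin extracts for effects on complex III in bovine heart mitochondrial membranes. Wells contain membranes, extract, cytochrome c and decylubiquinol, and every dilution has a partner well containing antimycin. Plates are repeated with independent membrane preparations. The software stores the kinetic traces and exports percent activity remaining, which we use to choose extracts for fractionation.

These extracts are rich in polyphenols, which are still in the well during the read. Such compounds can reduce cytochrome c or ferry electrons to it from the quinol. Because they compete for the enzyme's substrates, the background may differ between working and blocked wells, and an extract can score as a hit despite its matched blank. Steps 1 to 4 matter most.

1. Export the initial slopes without antimycin (T) and with it (B), and calculate S = T − B for every preparation and dilution. Percent activity hides which well changed.
2. Subtract the same preparation's vehicle values, and calculate confidence intervals across preparations. The identity ΔS = ΔT − ΔB shows how much loss comes from background.
3. Graph T, B and S against dose in the same absolute units in the report's main figure, so that whoever selects hits sees all three.
4. Classify before ranking. Lower T with stable B supports inhibition, higher B with steady T suggests interference, and lower T with higher B may reflect both. A wide interval for ΔT cannot establish that T held steady.
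5. Where B rises, run membrane-free wells containing extract with cytochrome c, with quinol and with both. These reveal direct reactions, although they can miss a bypass that needs membranes.
6. Check candidates by an independent readout, such as oxygen consumption, because a side reaction can also hide real inhibition.
7. Where background explains the loss, record that the sensitive rate fell because the insensitive rate rose. This suggests nonspecific electron transfer and leaves inhibition unproven.
8. Run enzyme-free controls for other acceptors too. A polyphenol can, for example, cause NADH oxidation with ferricyanide and spoil a complex I counterscreen.

Evidence on the size, threshold and mechanism of this effect is thin, so check each extract's dilution series. If B stays level and enzyme-free wells show no extract effect, use the ordinary subtraction.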